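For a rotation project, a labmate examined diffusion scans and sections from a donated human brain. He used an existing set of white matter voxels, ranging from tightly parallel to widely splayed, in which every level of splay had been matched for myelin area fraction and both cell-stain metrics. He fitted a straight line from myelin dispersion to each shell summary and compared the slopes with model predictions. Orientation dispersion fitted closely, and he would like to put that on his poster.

Start by asking whether myelin density changes with dispersion in the voxels actually analysed. Here it does not, because every level of splay was matched for it.

In unselected white matter, splayed voxels are often thinly myelinated. A lone dispersion predictor then picks up a small spherical mean offset and can be mistaken for axons giving way to extra-axonal water, which calls for a joint fit. The matching has already closed that route. His straight lines are appropriate, and the attribution can go on the poster as a finding about these voxels.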